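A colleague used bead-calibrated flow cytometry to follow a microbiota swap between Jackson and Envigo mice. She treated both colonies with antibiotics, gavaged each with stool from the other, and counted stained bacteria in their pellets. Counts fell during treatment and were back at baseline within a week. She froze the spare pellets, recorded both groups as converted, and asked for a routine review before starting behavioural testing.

A cytometer count arises from every stained bacterium passing the laser, whichever colony it came from. Antibiotic survivors can refill the gut within days, so these counts would be expected with no transfer at all.

Neither group is yet shown to be converted. Direction matters especially here, because Envigo communities can establish in Jackson mice while the reverse gavage fails.

She should sequence the pellets alongside untreated mice from both colonies and add antibiotics-only controls. Using untreated animals, she should sum each variant's log2 donor-to-recipient abundance ratio and log2 prevalence ratio. Scores above 4 identify donor markers and those below −4 native markers, given adjusted differential-abundance P below 0.05. Each direction needs four weeks of tracking, with donor markers approaching donor counts and native markers staying scarce.

Successful gavage needs about a week. Housing each depleted female with a live donor shortens that to about a day for Taconic-to-Jackson transfers, but it is unproven for her colonies. She would have to pilot it before relying on it to rescue a failed arm.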